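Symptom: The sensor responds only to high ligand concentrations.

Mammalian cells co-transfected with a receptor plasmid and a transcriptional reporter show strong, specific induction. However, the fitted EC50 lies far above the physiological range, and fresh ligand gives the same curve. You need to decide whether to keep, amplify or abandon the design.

Plasmid copy number differs enormously among transiently transfected cells, which probably explains why their EC50 can exceed a stable pool's by two orders of magnitude or more. Changing DNA amounts does not remove those differences. Integrate the receptor with a selectable transposon, select for around ten days, and supply the reporter by either route. Refit a full dose series beside transient controls, since the gain is poorly documented across systems. Amplify only if stable cells still miss your target concentrations. If the finished application will itself use transient expression, judge sensitivity in that format.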